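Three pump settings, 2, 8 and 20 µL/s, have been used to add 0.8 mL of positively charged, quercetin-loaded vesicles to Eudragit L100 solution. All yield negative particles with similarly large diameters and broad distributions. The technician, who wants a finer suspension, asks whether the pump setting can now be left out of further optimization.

Even the fastest addition lasts 40 seconds, since time equals volume over rate. Early vesicles therefore turn negative while positive ones keep coming, and probably bind them. Similar aggregation at each setting would produce matching sizes.

Shrinking that overlap should help, although evidence is limited to one related formulation. Compare replicates at 20 µL/s, 250 µL/s and one swift injection into excess polymer at 1000 rpm. Keep whichever minimizes size and polydispersity, and disregard rate only if injection gains nothing. For persistent aggregates, test both weaker and stronger polymer solutions.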